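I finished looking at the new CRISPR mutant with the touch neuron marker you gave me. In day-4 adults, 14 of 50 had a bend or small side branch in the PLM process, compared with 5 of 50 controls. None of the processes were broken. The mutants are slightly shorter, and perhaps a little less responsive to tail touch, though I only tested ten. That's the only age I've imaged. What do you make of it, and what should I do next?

It looks like a promising lead. Your 28% versus 10% gives a p of about 0.04 by Fisher's exact test, so it needs repeating. Bends and branches accumulate in normal aging PLMs, so this could be early aging, a developmental defect, or a process buckling in a shorter body. I wouldn't call it degeneration, and ten animals can't settle the touch response.

Here is what I'd do next:

1. Image L4s and day-1, day-4 and day-8 adults, about 50 per genotype, blind, repeating the key ages in three independent cohorts. A defect already present at L4 points to development, while a widening gap suggests failing maintenance.
2. Score bends and branches separately, and measure body and process length, starting with your existing images. Mount everything identically and compare straight animals, because posture creates bends. If bends track shortness, include an unrelated short mutant.
3. Test about 30 animals per genotype blind, with ten eyebrow-hair touches each, alternating head and tail. Include mec-4 as an insensitive control. Imaging the same animals afterward shows whether the abnormal neurons are the poor responders.
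4. Start outcrossing now, two to four times, and recover wild-type siblings with the same marker as controls, since markers can cause defects themselves.

If the difference holds, confirm it with a second allele or rescue.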